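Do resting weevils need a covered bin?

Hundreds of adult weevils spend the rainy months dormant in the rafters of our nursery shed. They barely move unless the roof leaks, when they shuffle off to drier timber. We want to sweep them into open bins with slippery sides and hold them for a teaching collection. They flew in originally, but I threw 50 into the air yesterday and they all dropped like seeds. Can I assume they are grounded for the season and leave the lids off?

A result like yours can arise in two ways. Either the weevils cannot fly, or they can and being thrown gives them no reason to. Dormant beetles with working wings may ignore a toss completely, so keep the lids on for now.

Your leaking roof suggests a better test. These animals still bother to escape wetness, so put them somewhere wet that they cannot walk away from.

1. Stand an earthen tile in a plastic tray, clear of every wall.
2. Pour in water until the tile is half covered, leaving a wet, exposed surface with water all around it.
3. Put about 20 randomly collected weevils on top and leave them to stay or go. Work in a closed room so that you can recover them.
4. Use this first batch to time takeoffs, then pick a cutoff comfortably beyond the slowest. There is no standard waiting time.
5. Test fresh batches with the same cutoff, water level and time of day. Toss a separate batch for comparison.
6. Report the number flying out of the number tested. Write "no flight" for those that stay, and count any that enter the water separately.
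7. Repeat monthly until after they become active again.

Flight in either test means you need lids. One takeoff may set off others, so test weevils singly if you want independent observations. A lamp or bait is a poor substitute, since dormant beetles may ignore both.

Support for this method is qualitative and limited to one tropical darkling beetle, so your first batches also check whether it suits weevils. If they simply paddle away, you need a different stimulus. If they all sit still, check the setup with active adults when available and try another escape stimulus. Some beetles do lose their flight muscles during diapause, but you would need dissection to claim that.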